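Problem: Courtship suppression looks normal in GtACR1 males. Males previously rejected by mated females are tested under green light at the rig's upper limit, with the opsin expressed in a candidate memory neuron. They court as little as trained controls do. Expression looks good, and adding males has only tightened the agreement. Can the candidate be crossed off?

Keep it for now. Intense illumination sometimes loses a silencing phenotype that weaker illumination reveals, and a bigger sample cannot recover it. Retest at 1, 5, 20 and 100 percent intensity with unchanged timing. At every step, run genetic controls under identical light and estimate the experimental-minus-control difference with its confidence interval. Correct for multiple tests, check the genotype-by-dose interaction, and repeat any hit with new males. How commonly this happens is unknown, so check each driver individually. Meanwhile, record the neuron's role as unresolved.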